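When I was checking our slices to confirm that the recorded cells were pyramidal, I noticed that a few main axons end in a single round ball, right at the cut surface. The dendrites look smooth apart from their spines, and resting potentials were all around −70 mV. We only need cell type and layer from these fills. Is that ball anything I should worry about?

No, that is almost certainly a retraction bulb, which forms when an axon cut during slicing seals and swells. A single ball right at the surface is the typical appearance, and smooth dendrites with resting potentials around −70 mV indicate healthy cells.

It won't affect cell type or layer, which you can assign from the soma's shape and position, the apical dendrite and the spines. Keep those cells and carry on.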